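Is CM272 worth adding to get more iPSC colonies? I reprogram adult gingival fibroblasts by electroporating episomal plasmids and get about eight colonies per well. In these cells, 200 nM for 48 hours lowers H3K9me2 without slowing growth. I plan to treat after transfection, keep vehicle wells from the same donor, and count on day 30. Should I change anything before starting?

Go ahead as planned. CM272 can wipe out colony formation when the factors come from Sendai, probably because it induces interferon genes that stop the vector's RNA from replicating. Your factors come from episomal DNA plasmids, so there is no RNA replication to block, and the drug helps in this system.

Use your 200 nM, 48-hour treatment after transfection. On day 30, divide colonies by cells seeded and compare with your vehicle wells. A gain of roughly threefold is plausible, although the colonies should not appear any sooner.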